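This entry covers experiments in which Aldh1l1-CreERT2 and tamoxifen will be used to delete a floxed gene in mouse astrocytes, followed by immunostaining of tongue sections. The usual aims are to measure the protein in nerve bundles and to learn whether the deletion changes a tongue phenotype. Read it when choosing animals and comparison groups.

This astrocyte driver can also lower the targeted protein in tongue nerves. The effect is known for Cav2 in tumor-bearing tongue with Cyagen line C001288; check other setups.

1. Treat induced nerves as affected, because using them as an internal control could hide a loss.
2. Give Cre-negative floxed littermates identical tamoxifen, because they supply a baseline without deletion.
3. Outline nerves with an independent marker, so that depleted bundles still count.
4. Attribute phenotypes to Aldh1l1-expressing cells collectively, because this driver alone cannot single out one glial population.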